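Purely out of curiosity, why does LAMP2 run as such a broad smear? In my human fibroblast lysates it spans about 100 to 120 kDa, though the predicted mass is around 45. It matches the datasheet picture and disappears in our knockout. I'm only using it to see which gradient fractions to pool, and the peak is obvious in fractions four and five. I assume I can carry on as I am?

Yes, carry on. That smear is what mature LAMP2 should look like, and its disappearance in your knockout is the best evidence of specificity you could ask for.

The extra mass is sugar. Human LAMP2 has about 16 N-glycosylation sites, plus O-linked glycans in its hinge region, so carbohydrate makes up more than half of the mature molecule. Each copy leaves the Golgi with a different mix of branching, polylactosamine extension and sialylation, so you are seeing many overlapping glycoforms. Glycans also bind SDS poorly, which further distorts the apparent mass. In the cell, this dense coat lines the inside of the lysosomal membrane and protects the protein from proteases.

Pool fractions four and five as planned. If you ever want to plot the distribution across the gradient, quantify the whole smear using the same size of box in each lane.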